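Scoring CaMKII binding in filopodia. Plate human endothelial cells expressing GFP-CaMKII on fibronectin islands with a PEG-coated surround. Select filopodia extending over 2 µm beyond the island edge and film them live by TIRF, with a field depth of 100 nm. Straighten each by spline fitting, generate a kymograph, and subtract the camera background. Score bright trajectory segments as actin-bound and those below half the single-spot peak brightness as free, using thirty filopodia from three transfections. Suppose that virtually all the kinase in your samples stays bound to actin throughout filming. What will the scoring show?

The scoring assumes that brightness reports binding, but in TIRF it also reports height. With a 100 nm decay depth, intensity halves after a rise of about 70 nm and falls to roughly 14% after 200 nm.

The selected filopodia project over PEG, which prevents the adhesion that would hold them against the glass. Treating one as a 3 µm cantilever with a persistence length of roughly 0.2–2 mm gives thermal tip excursions of about 70–200 nm, before any active lifting or waving. These equal or exceed the 70 nm needed to cross the threshold. Fast fluctuations will blur and dim spots, while slower movements will dim whole stretches for many frames. Spline straightening corrects only the shape in the image plane, and subtracting camera background cannot restore lost excitation.

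Thickness adds to this. A filopodium is roughly 100–200 nm across, so kinase bound on top of its actin bundle can be less than half as bright as kinase underneath, even without movement.

The scoring will therefore show a substantial, spurious free fraction, probably increasing towards the tips, with apparent binding and release events although the kinase stays on actin. Thirty filopodia will reproduce the bias. Its telltale sign is neighbouring spots dimming together while retaining their spacing. Binding should instead be scored from mobility along the shaft, since free kinase would spread roughly a micrometre within a second while bound kinase remains still or drifts slowly. Adherent filopodia and a second-colour actin marker would help control for height.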